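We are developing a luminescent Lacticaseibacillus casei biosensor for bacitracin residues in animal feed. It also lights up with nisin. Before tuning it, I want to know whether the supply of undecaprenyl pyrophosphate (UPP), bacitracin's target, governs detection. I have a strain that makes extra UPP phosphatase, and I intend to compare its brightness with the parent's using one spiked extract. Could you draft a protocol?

A quick brightness comparison could credit UPP for a loss of light that has another cause. An overproduced enzyme can remove about half the signal nonspecifically while growth and colony counts stay normal. What you need is a drug-specific change in EC50, the dose giving half the maximal response.

1. Add a knockout of the main UPP phosphatase, plus its complemented derivative. Building up the target may be more revealing than draining it.
2. Expose every strain to subinhibitory dilution series of pure bacitracin and nisin, with drug-free wells. Record light per OD at an early steady state.
3. Inspect the raw maxima, then rescale each curve between its own minimum and maximum.
4. Fit y = 100/(1 + (EC50/dose)^h), with slope h, and use an F test to ask whether the strains need separate EC50 values.

Credit UPP only if the bacitracin curve moves sideways while the curve for nisin, which binds lipid II, stays put. Experience differs between laboratories, and your species may behave differently, so verify that complementation reverses the shift before redesigning the sensor.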